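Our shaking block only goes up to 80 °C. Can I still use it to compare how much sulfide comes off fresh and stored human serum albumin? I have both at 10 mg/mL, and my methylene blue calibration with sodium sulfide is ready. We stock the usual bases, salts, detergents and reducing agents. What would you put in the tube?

Yes, but compensate with time and leave the reducing agents on the shelf. Base liberates the sulfide by itself. Ascorbate looks as though it should speed things along, yet in NaOH at your temperature it makes the yield fall steeply. Nobody has established why.

Pipette 50 µL of albumin, 100 µL of 0.4 M trisodium phosphate, 50 µL of 0.5 M SDS and 15 µL of 10% zinc acetate into each tube while it is still cool. The phosphate yields about as much as NaOH with better repeatability, and SDS keeps cooked protein out of your pellet. The zinc, at roughly 40 mM, captures sulfide as it forms, so adding it at the end forfeits most of your color.

Close the lids and start with 60 minutes of shaking. Run shorter and longer incubations too, and adopt a time where the curve is flat. Spin down, rinse three times with PBS and develop as usual, taking your standards through the whole procedure.

Expect very roughly one sulfide per disulfide. What you are comparing is alkali-labile sulfur, which does not establish polysulfide content.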